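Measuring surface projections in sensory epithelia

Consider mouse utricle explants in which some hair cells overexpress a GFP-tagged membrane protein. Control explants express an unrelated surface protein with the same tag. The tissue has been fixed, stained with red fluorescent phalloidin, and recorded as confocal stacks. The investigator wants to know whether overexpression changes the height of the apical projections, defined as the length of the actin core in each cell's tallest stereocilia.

A tracing label must reach the end of the structure being measured. This requirement can fail when a membrane protein induces very thin tubules with little actin. Phalloidin misses their distal parts, and even DiI-C18 may fill them poorly, so uniform staining can understate the overexpressing group. Those tubules are better traced through the protein's tag against a similarly tagged membrane control, with a live comparison to detect fixation losses.

In this example, the quantity of interest is the length of an actin core. Stereocilia contain densely crosslinked filaments that are well preserved by aldehyde fixation, and phalloidin binds those filaments directly. The conventional measurement is appropriate and proceeds as follows.

1. Confirm that the stacks share the same acquisition settings and spatial calibration, and that each includes the full height of the bundles.
2. Select GFP-positive cells from matching regions of the utricle, since bundle height varies with location. Apply the same rules for excluding damaged bundles to both groups.
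3. Code the files so that the person measuring does not know the construct.
4. In the phalloidin channel, trace the tallest stereocilia from their insertion at the apical surface to their tips. Work in three dimensions, because a flat projection makes tilted structures look shorter.
5. Retrace a subset without viewing the first measurements to estimate repeatability.
6. Average the lengths within each cell, and then within each animal and condition. Compare the constructs with animals as the independent units, retaining the pairing if each animal supplied both conditions.

Report the difference in core length with a confidence interval, and show the distribution of cell values. The existing stacks answer the question without an additional lipid stain or live recordings.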